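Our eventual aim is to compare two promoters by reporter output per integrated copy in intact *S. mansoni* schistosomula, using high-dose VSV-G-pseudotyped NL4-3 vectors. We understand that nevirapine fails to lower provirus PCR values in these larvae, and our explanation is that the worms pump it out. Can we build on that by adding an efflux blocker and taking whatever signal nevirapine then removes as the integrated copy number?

Export is possible, but unproven. The drug might never enter, or some cDNA might form in particles beforehand. Consider what the PCR counts:

S = P + U + I + R.

Here P is plasmid carryover, U is unintegrated cDNA, I is integrase-mediated insertion, and R is any insertion by host repair.

Assume that the drug removes a fraction f of each cDNA-derived term. The decrease is then f(U + I + R). Your plan further assumes that the blocker brings f near one and that U is negligible. Neither is established. What is known is that the decrease is ordinarily undetectable although drug-free larvae show integration. Your best bet is to address the terms without drugs.

1. To address P, treat vector with DNase and compare it with a matched dose heated at 65°C for two hours. Early and late cDNA at 24–48 hours should be near background after heating. Persistence suggests P or U. Heat can block entry, so a drop does not eliminate U.

2. Inserted copies have host neighbors. Preamplify toward abundant retrotransposons with two independent anchor sets, run vector qPCR, and compute E = preamplified copies ÷ copies in equally diluted, unamplified DNA. E should be clearly higher for active than heated vector.

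3. Linkage needs sequence evidence. Require a vector end with at least 30 uniquely mapped host bases at mapping quality 30, remove duplicates, and pool sites within 250 bases. Finding none again suggests P or U.

4. Integrase joins the long terminal repeat's final CA directly to host DNA, so those junctions support I. Expect roughly a tenth to qualify. Others could be I with blurred boundaries, R or library artifacts, so that fraction cannot convert S into integrated copies.

Do not build the denominator on efflux. Establish integration for each construct through heat sensitivity and CA junctions, and report expression beside separate CA, other-junction and PCR totals, without claiming absolute output per integrated copy.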